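Detergent partitioning is used to detect lipid anchors, which pull proteins out of water into a detergent phase. Aggregated proteins partly fail to move, probably because their anchors are packed inside, and so pass as unanchored. In general, an assay that needs an exposed feature reads low when that feature is enclosed.

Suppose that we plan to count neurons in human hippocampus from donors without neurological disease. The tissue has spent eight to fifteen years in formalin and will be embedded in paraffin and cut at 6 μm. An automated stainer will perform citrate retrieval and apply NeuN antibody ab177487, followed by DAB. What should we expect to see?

This count also needs one exposed feature, and will fall if processing seals it in. The epitope stands in for the anchor, and crosslinking possibly for aggregation, so healthy tissue may look depleted.

In cortical cryosections, rabbit monoclonal ab177487 can fail after five years in formalin, while mouse monoclonal Abcam ab104224 can work after twenty. Results across labs are inconsistent, and failure in paraffin is only a suspicion, so check as follows.

1. Run both antibodies on the oldest tissue and a recently fixed control.
2. Titrate ab104224 from 1:5,000, its floating-section dilution.
3. Choose the antibody that labels the neurons seen with cresyl violet.
4. Match groups for fixation duration, which can reduce NeuN, Iba1 and Nissl intensity but increase GFAP.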